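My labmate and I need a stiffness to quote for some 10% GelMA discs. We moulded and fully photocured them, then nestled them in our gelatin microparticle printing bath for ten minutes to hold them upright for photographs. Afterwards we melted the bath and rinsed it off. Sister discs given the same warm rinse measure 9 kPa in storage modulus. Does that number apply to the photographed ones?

Marking these down to about 0.5 kPa because they touched a printing bath would badly understate their stiffness. That 15–20-fold planning reduction concerns uncured GelMA extruded among gelatin particles, which probably become enclosed in the gel and leave holes on melting.

Your discs were fully cured before they entered the bath. The particles are far too large to penetrate an existing network, so the discs remain ordinary castings. Quote about 9 kPa with the sister discs' variability, and state that the value was measured on those companion samples.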